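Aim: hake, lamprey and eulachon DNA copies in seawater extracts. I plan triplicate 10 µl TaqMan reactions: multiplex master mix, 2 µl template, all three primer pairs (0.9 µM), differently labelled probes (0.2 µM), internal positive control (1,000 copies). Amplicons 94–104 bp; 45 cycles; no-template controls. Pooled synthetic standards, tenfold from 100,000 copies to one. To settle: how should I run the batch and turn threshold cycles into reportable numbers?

The four assays share polymerase and nucleotides, so competition is worth considering. It matters mainly when an abundant target approaches plateau before a rare one crosses threshold. Seawater extracts usually contain few to thousands of copies per reaction, the amplicons are short and similar in length, and the master mix is formulated for multiplexing. The standards also run in the same multiplex, so consistent shifts are calibrated out, and the lowest ones already amplify against a hundredfold or greater excess of internal control. Competition is unlikely to distort these estimates, and the assays can stay together.

Each plate should carry the full standard series, samples and no-template controls in triplicate, with the internal control in every well. Dilute standards freshly in low-binding tubes and load them last. Use one fixed threshold per dye.

For each species, fit Ct against log10 copies. Look for a slope of about −3.1 to −3.6, corresponding to roughly 110–90% efficiency, and R² of at least 0.98. About 37% of wells at the one-copy level will contain no target by chance, so leave that level out of the fit. Set the quantification limit at the lowest standard that amplifies consistently with acceptable precision, probably around ten copies.

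No-template controls should be negative for all three fish. If a sample delays the internal control by more than about two cycles relative to those wells, dilute it and rerun it.

Calculate copies per reaction as 10^((Ct − intercept)/slope), then average the triplicates on the copy scale, counting negative wells as zero. Divide by 2 for copies per µl of extract, correct for any dilution, and multiply by extract volume in µl over litres filtered. Report each species as copies per litre with its spread, labelling weaker positives as detected below the quantification limit and wholly negative samples as not detected.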